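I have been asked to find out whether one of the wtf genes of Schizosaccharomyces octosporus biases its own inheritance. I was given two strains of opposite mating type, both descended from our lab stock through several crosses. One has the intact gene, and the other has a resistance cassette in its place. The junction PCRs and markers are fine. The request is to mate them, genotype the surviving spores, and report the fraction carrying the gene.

My first thought is that these strains are isogenic, but their pedigree cannot tell me that. In any earlier cross, gene conversion could have copied part of my target into a paralog, making an antidote that weakens or hides drive. My PCRs would look the same. The laboratory evidence is one traced event in S. pombe, with no known frequency, so I need to look at my own parents before mating them.

First, I will rank the other wtf genes by protein similarity to the target's poison. Close antidote-only paralogs, lacking the short poison transcript or its start codon, go first. Imperfect matches stay in.

Second, and most important, I will amplify the target and each candidate from both actual parents, using unique flanking primers, and Sanger-sequence the entire genes. Bands miss substitutions, and short reads can map to the wrong copy. If candidates are numerous, I will use long reads.

Third, I will align each allele to its reference, the other parent's allele, and the driver. I am looking for copied tracts, especially in the last exon, and for changed repeat counts or C-terminal residues.

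Fourth, if anything looks suspicious, I will use another verified stock or delete that locus in both parents. Similarity only nominates a suppressor, so I will compare crosses with and without it.

Then I can check the numbers. A suppressor-free cross with transmission T gives the killed fraction, k = 2 − 1/T. With a fully effective suppressor, I expect T = 1/[2 − k(1 − p)]. Here p is the recombination fraction r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. I will estimate r from driver-bearing spores, since killing distorts the rest.

If I see no drive, I will test one integrated copy in a divergent isolate against an empty vector before calling the gene inactive. My screen cannot find unrelated suppressors.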